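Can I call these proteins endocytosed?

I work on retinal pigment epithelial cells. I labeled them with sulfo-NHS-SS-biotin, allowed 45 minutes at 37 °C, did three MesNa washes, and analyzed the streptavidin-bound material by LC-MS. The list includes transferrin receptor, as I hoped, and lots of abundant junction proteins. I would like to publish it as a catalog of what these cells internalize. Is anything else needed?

You need a dish that was labeled and stripped but never warmed. Any biotin MesNa misses still binds your beads, so a plentiful junction protein can appear without ever moving.

Measure that dish and a warmed, stripped one against unstripped cells, using fluorescent streptavidin after fixation and permeabilization. The cold dish gives the residual, and the difference estimates uptake. Compare the two. A 2% residual would supply about half the signal of a protein with 2% uptake, whereas 0.1% would supply only about a twentieth.

If yours is large enough to matter, rerun with an extra step. After stripping and quenching, give the intact cells 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes on ice. Wash five times before lysing, or the excess will cover your internalized biotin too. Take a never-warmed dish through the identical workflow, subtract its areas peptide by peptide, and be skeptical of whatever barely clears it.

Experience differs among labs, and the block has had little independent testing. Check that it brings cold cells down to unlabeled levels without dimming the vesicles in warmed ones.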